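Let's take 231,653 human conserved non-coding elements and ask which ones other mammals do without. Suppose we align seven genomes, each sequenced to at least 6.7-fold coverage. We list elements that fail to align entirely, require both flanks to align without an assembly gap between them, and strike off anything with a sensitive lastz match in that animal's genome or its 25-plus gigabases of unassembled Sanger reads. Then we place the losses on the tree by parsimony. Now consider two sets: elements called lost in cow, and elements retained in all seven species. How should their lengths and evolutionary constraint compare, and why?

An element can disappear when its removal costs little fitness. Weakly constrained elements are more likely to meet that condition, while long ones tend to contain more binding sites and may serve more functions.

Misassembly could join two flanks and omit an element that cow still carries. However, the element would also have to be missing from the raw reads. At 6.7-fold coverage, random sampling leaves roughly 0.1% of positions unread, and missing a whole element while also producing a gapless false join is much rarer. Cloning bias raises that figure somewhat, but is unlikely to let false losses dominate.

The definition of loss also favours short elements, because they are more easily erased completely, whereas long ones leave alignable remnants. This could explain an appreciable part of a length difference, but it reinforces the expected direction.

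Elements lost in cow should therefore be shorter and less constrained on average than those retained in all seven species, with overlapping distributions. Constraint should be measured in species that retain both sets, so that absence does not itself lower the score. Weaker constraint points to greater dispensability, while shorter length probably reflects both dispensability and easier complete removal.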